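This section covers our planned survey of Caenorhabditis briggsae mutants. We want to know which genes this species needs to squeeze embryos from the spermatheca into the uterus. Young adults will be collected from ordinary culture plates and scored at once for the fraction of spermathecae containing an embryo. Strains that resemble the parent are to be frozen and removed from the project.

Film a strain before removing it. In C. elegans, gpb-2 RNAi gives an ordinary count in crawling worms, although about half of transits fail when the worms are immobilized. Some C. briggsae mutants may do likewise, so a count alone is weak grounds for dismissal.

1. Count each mutant beside the age-matched parent, which sets the baseline for this species. To check your scoring, include C. elegans on empty vector (about 20% occupied) and plc-1 RNAi (about 100%).
2. Advance strains with raised occupancy. Counting is a useful way to find regulators.
3. Pilot both assays on the parent and a few mutants with normal counts. Divide age-matched animals from the same plates between counting and five to ten movies each, so that age and culture do not confound the comparison. Include C. elegans on gpb-2 RNAi and empty vector to check that you can see a defect that counting misses.
4. Immobilize young adults on 5% agarose pads with 0.05 µm polystyrene beads. This is a C. elegans recipe and could need adjusting, so confirm that the parent completes transit on it.
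5. Record one of the first three ovulations at one frame per second, until exit or for up to 30 minutes. This shows directly whether the embryo gets out.
6. Divide failed transits by transits filmed, and compare with the identically mounted parent to allow for failures that mounting alone produces.
7. Report both assays. Describe a mutant caught only on film as defective under immobilization, since that is the condition in which it failed.

If the pilot reveals such a mutant, start by trying two normal assays as the requirement for dropping a strain. Whatever the pilot shows, keep unfilmed strains with normal counts on the project list as unresolved.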